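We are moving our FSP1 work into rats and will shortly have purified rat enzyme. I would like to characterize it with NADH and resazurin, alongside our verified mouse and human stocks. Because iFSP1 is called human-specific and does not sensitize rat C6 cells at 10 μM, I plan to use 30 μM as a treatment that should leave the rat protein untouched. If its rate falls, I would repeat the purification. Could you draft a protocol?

Do not make resistance to iFSP1 a requirement for this protein. In NADH/resazurin assays, iFSP1 inhibits purified mouse FSP1 with an IC50 of roughly 13 μM, compared with 0.3 μM for human, even though it spares mouse cells at 10 μM. Resistance in rodent cells therefore does not establish resistance of the purified enzyme. The sensitivity of purified rat FSP1 is unsettled, so plan on the possibility that 30 μM inhibits it, and measure its own curve.

1. Use 375 mM NaCl, 100 mM sodium phosphate, pH 7.0, for all three proteins.
2. Start with mouse enzyme at 3 μM and human at 0.3 μM. For rat, try 3 μM first and adjust it to give a linear initial rate.
3. Preincubate each for 10 minutes with 0.1% DMSO or an iFSP1 series extending from well below 0.3 μM to beyond 30 μM.
4. Add NADH to 500 μM and monitor 340 nm every 15 seconds at room temperature, with shaking at 300 rpm.
5. After the baseline settles, add 200 μM resazurin.
6. Calculate slopes from the first 10 readings and express each relative to that enzyme's DMSO control.
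7. Fit activity against log dose using three independent runs. If the rat enzyme never reaches half inhibition, report its IC50 as above the highest dose tested.

Record the enzyme concentration beside each IC50, since unequal concentrations could exaggerate a species difference. Expect both reference proteins to be substantially inhibited at 30 μM. They show how the assay behaves in your hands, and the rat protein need not match either one.

Keep an active rat preparation even if 30 μM slows it, confirm its species by intact mass, and use its curve as the reference for later rat batches.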